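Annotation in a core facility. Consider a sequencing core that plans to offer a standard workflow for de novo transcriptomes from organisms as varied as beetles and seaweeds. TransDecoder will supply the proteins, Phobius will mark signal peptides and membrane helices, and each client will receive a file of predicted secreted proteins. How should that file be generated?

Provide a branch before the signal peptide filter that trims proteins with an early helix and no signal peptide to the methionine nearest that helix, stores both starts and reruns Phobius. Otherwise, candidates given a helix in place of an expected signal peptide never reach the client. In my opinion, most such calls reflect starts predicted too far upstream. For each new organism, align a sample of the reclassified proteins with curated homologs. Where these are secreted and begin near the revised starts, enable the branch and deliver both sets of positives, labeled as putatively secreted.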